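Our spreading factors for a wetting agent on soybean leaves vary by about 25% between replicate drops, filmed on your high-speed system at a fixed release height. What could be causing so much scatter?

The leaf surface is the likeliest source. Soybean hairs, veins and wax vary over millimetres, so replicate drops can meet quite different targets. To check, film ten drops on fresh Parafilm. If the scatter falls to around 5%, the leaves are responsible, and if it stays high, look at delivery and measurement.

- Leaf variation shrinks if you use the middle leaflet at the same node, avoid veins and mount it flat without touching the surface. Film within ten minutes of cutting, using a fresh spot each time.
- Drop size can vary because wetting agents creep up the tip. Clean or change it regularly, dispense slowly and divide by each drop's own measured diameter, provided it is all liquid. Pipetted surfactant drops can trap air, which inflates that diameter and lowers the ratio, so inspect oversized drops and analyse any with bubbles separately.
- Timing matters because these drops keep spreading after impact. Measure maximum impact spread separately from spread at a fixed time after contact.
- Faint or irregular edges make a single width unreliable. Check the detected outlines on your highest and lowest results, and calculate diameter from area if you have a top view.

If the scatter persists only on leaves, treat it as biological. Use three to five drops on each of eight to ten plants, compare treatments on the same leaflet where possible, and count plants as your replicates.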